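A water microbiologist might take every colony that grows after a selective disinfectant treatment to be a mycobacterium. In stagnant water, however, surviving competitors can fill most of the plate. Whenever something is defined as "whatever withstands this treatment", other survivors inflate its amount.

**Exercise**

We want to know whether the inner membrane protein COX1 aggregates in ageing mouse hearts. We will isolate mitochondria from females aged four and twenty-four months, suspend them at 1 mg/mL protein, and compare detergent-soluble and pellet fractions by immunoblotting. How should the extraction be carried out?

**Solution**

Insolubility is also defined by survival. Detergent corresponds to the disinfectant, resistant aggregates to mycobacteria, and any undissolved membranes or loose assemblies to competitors. If old mitochondria are simply harder to extract, we could wrongly report aggregation.

This is only a suspicion for hearts, but in LONP1-depleted cells, sonication largely frees detergent-insoluble COX2, another membrane protein, while sparing matrix aggregates. Extract in 1.5% dodecyl maltoside for 30 minutes on ice, then sonicate half of each lysate, initially with eight 5-second pulses. Choose a power that leaves a known aggregate insoluble while VDAC is extracted. Spin both halves cold at 20,000 × g for 15 minutes. An age-related pellet excess in both supports aggregation, whereas one confined to the unsonicated half should be reported as sonication-sensitive.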